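Dear student,

You might take everything left after decanting a detergent extraction of plasma to be extract. At high salt, though, a second watery layer lies beneath the detergent, inflating its apparent volume and diluting the extracted drugs.

You might equally attribute all the phosphate crossing mouse intestine to diffusion, when saturated carriers are still working and can move just as much. Permeability then comes out too high. Both errors assign the whole to one contributor. Now consider your proposal.

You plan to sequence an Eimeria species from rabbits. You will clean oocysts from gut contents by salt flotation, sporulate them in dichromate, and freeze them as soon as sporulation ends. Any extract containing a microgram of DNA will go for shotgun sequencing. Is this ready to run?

Your threshold also accepts a whole on behalf of one part. Rabbit and bacterial DNA could be your hidden layer, letting a nearly useless extract pass.

In E. tenella, early extracts can give hardly any parasite reads. Five weeks' storage can increase nuclear coverage about fortyfold, largely after sporulation and with little organellar penalty, probably through contaminant decay. I can only suspect this in your species, but freezing should halt any such improvement.

Instead, keep the oocysts shaking in 2% potassium dichromate at about 21°C. Budget five weeks, follow parasite nuclear copies per nanogram by weekly qPCR, and extract at the plateau.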